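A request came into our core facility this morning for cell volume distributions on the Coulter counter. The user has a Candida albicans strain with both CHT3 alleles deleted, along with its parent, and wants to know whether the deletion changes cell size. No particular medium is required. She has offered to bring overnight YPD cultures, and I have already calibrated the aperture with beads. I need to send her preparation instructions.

The aperture reports the displaced volume of whatever passes through it. From YPD broth, this mutant would arrive as attached groups, giving fewer, larger pulses that I could mistake for giant cells. Switching between 30°C and 37°C won't help, and our sonicator may leave the septa joined.

I'll ask her to prevent the attachments by using nutrient-poor plates. Both strains should spend 24 hours at 30°C on Winge agar, made with 0.3% yeast extract, 0.2% glucose and 2% agar by weight per volume. She should then restreak them on the same medium for 14 hours at 30°C, collect directly into PBS, and wash. I'll stress that no broth step follows and that liquid Winge risks filaments.

There is only a little qualitative evidence behind this, so before diluting into electrolyte I'll examine a few hundred particles of each, with some broth-grown mutant for contrast. If cells per particle agree between strains, I can compare pulse sizes. If groups persist, I'll size individual cells microscopically. Either way, I'll record medium and growth phase.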